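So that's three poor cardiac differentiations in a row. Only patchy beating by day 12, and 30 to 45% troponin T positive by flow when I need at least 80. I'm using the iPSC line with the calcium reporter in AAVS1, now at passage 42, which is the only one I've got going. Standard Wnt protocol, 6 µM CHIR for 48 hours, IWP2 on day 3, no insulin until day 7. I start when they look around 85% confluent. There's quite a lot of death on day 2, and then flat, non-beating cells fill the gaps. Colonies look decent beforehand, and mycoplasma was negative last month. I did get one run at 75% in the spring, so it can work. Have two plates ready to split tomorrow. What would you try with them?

I'd titrate CHIR against density. Heavy day 2 death followed by flat cells most likely means the dose is too harsh for the number of cells.

1. Use one plate to seed two 12-wells at roughly 0.75, 1 and 1.5 times your usual density. Count the cells, and include ROCK inhibitor for the first 24 hours.
2. Start them together, testing 3, 4, 5 and 6 µM CHIR for 48 hours in duplicate. Use fresh CHIR and IWP2 (5 µM), since reagent drift is my next suspect, and check whether your B27 lot has changed since spring.
3. Use the other plate to maintain the line, freeze vials and test for karyotype changes and 20q11.21 gain, which good-looking colonies can hide.

Photograph on day 2 and run flow on day 12. If lower doses rescue survival but not purity, try 6 µM for just 24 hours, then 2 µM until IWP2. If everything fails, thaw or request an earlier passage, as the line may have drifted.

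Wells reaching 50 to 70% can usually be pushed past 80% with four days in glucose-free medium plus 4 mM lactate, starting around day 12.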